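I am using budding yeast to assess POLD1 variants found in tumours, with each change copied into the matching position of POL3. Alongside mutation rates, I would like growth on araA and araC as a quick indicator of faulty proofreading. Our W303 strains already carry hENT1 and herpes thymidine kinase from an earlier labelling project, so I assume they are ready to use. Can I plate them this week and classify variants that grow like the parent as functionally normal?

You could end up calling damaging variants normal. Proofreading is only challenged once a drug has been phosphorylated, and that first activation step is yeast's main weakness with araA and araC. Your labelling cassette supplies transport and a kinase chosen for thymidine analogues, so it cannot be trusted to activate these two.

Add human adenosine kinase (ADK) together with human deoxycytidine kinase (DCK). Include both, since araA is a relatively poor DCK substrate. The old cassette can stay if every compared strain has it, but a fresh panel would need only the two kinases. Run the assay on defined medium from which thiamine, adenine, uracil and leucine are omitted, after fixing the relevant auxotrophies. Endogenous uptake is sufficient there.

Calibrate each drug from roughly 10 μM until a known proofreading-deficient pol3 strain is inhibited and the parent is spared, with both carrying the new genes. Then monitor threefold spot dilutions for five days, and verify comparable ADK and DCK expression by immunoblot. Interpret growth alongside your mutation rates, because this assay alone cannot establish that a variant is harmless.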